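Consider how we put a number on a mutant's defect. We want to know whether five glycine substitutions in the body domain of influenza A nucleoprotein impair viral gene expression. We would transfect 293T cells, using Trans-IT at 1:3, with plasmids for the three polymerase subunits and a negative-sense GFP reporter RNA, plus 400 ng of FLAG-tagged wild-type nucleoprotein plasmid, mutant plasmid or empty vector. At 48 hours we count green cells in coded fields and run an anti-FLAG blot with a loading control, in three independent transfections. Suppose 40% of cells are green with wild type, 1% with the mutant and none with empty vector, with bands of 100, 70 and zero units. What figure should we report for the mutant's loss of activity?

The mutant band is only 70% as strong as the wild-type band, so we have to ask whether we are seeing defective nucleoprotein or simply too little of it. The sizes of the two effects answer this. Protein has fallen by 30%, while green cells have fallen 40-fold. If output were proportional to nucleoprotein, the shortage alone would take us from 40% green cells to about 28%, nowhere near 1%. Nucleoprotein coats RNA cooperatively, so the response need not be linear, but output would have to vary as roughly the tenth power of its concentration to explain the result. That is implausible with protein expressed abundantly from a transfected plasmid.

Adjusting for the band would barely move our figure either. The mutant gives 1/40, or 2.5%, of the wild-type signal, and dividing by 0.7 gives about 3.6%. The loss would change from 97.5% to roughly 96%, a refinement finer than a blot and a cell count can support. Empty vector gives no green cells, so we have no background to subtract, and the few green cells with the mutant represent real residual activity.

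We therefore report a loss of about 97.5%, or 40-fold, measured as GFP-positive cells, with the spread across our three transfections, and note alongside it that the mutant accumulates to 70% of the wild-type level. The five substitutions almost abolish the protein's ability to support viral gene expression.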